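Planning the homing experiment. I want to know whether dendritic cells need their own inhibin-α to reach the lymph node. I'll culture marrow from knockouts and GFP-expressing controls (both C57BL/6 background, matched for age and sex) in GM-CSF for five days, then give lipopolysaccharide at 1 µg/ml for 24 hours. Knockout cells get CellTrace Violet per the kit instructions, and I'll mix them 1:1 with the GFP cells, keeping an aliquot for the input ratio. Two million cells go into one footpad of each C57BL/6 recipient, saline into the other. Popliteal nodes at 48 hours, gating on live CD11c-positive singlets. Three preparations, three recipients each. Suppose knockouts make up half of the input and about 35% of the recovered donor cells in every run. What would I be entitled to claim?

I first convert the percentages into relative recovery. An input of 50:50 and an output of 35:65 means that knockouts are recovered at about 0.54 times the control rate. Both populations share a footpad and node, so injection efficiency and recipient inflammation largely cancel.

My first concern is that only the knockouts are dyed. To explain the result, CellTrace Violet would have to remove or immobilize nearly half of them. At the recommended concentration it is generally well tolerated, and these mature cells divide little, so they should remain bright at 48 hours. A small handling penalty is plausible, but one that large is unlikely without overstaining or evident loss of viability. Violet-labelled wild-type cells mixed with GFP cells would measure that penalty, although I would not expect it to overturn the finding.

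I also consider whether the recipients treat the labels differently. GFP can be immunogenic, but 48 hours is too short for much of a primary adaptive response, and rejection would lower control recovery. Uptake of violet material by host cells would likewise tend to inflate the knockout count. Neither readily produces this deficit.

Finally, node counts combine migration, survival and retention, and these cells have lacked the gene throughout their development. An effect on maturation or CCR7 expression could readily account for a twofold difference. That would limit my claim about mechanism, but it would still be a consequence of the knockout.

I would be entitled to claim that inhibin-α-deficient, LPS-matured marrow-derived dendritic cells accumulate in the draining node about half as efficiently as controls at 48 hours, and that neither a normal host nor co-injected control cells fully rescues them. This supports a contribution of their own inhibin-α to efficient homing. It does not show an absolute requirement, since many arrive, or a specific defect in motility.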